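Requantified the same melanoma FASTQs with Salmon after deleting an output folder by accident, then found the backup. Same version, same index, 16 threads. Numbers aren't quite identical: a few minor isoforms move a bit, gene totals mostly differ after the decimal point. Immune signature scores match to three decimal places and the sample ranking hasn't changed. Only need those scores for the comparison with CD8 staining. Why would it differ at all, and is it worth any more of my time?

No, it isn't worth more time, as this is normal for Salmon. With multiple threads, reads are processed in a slightly different order on each run, which nudges the estimates. Minor isoforms move most because they share reads with other transcripts, and those shifts largely cancel in gene totals.

Your ranking is unchanged, so a Spearman correlation with CD8 staining will be identical either way. Use the backup for all samples so that it matches anything you've already made, note which run you kept, and go ahead with the comparison.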